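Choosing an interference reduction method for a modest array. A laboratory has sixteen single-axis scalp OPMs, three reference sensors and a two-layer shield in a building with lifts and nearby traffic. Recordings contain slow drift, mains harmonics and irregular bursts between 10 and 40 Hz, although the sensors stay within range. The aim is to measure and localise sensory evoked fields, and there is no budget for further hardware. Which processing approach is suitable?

Start with filtering, reference regression and first-order homogeneous field correction (HFC). HFC can shrink responses substantially yet remove proportionally more noise. Sixteen channels are too few for SSS.

1. Drop bad channels. Filter scalp and reference channels identically, with a 1 Hz high-pass, mains notches and a low-pass at 40 Hz (150 Hz for early somatosensory responses).
2. Regress out the references, ideally mounted orthogonally, fitting on data that include bursts. Fit drift and burst bands separately if needed. Then apply HFC.
3. Reject remaining bursts and average at least 200 trials with jittered intervals.
4. Fit dipoles using a regularised baseline noise covariance (HFC lowers its rank by three) and careful coregistration.

HFC won't help every array, so rerun the same trials without it. Keep it if the signal-to-noise ratio improves and sources stay anatomically plausible.

If bursts persist, try one or two empty-room projectors. Like HFC, they remove some brain signal, so include every projection in the forward model. Check localisation bias by adding a simulated dipole to empty-room data.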